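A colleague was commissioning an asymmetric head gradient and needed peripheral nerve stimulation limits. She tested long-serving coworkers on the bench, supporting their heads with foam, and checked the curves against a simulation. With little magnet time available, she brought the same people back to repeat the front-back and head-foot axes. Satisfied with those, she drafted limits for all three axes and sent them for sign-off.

The draft should wait, because the omitted left-right axis is the one most likely to disagree. In this kind of coil it can stimulate the face while the others act on the shoulders and chest. Its drop from bench to scanner can be about double theirs, and a simulation that matches the bench does not exclude that.

Two things need controlling. Foam leaves depth unverified, and lying a centimeter too far out can add some 20 mT/m to this threshold. It also rises most with age, so recalling the same coworkers carries any age bias along.

She should spend her next sessions on left-right, recruiting 20–30 volunteers across the intended ages, young adults included. Each should lie in the real RF coil at the deepest routine position, with the glabella's distance from isocenter measured on a localizer. She should step up to first sensation at several rise times, note where it occurs, and base limits on the youngest intended users at that depth.

Evidence for these sizes is confined to one coil. Repeating at 2 and 4 cm footward will show how sensitive hers is.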